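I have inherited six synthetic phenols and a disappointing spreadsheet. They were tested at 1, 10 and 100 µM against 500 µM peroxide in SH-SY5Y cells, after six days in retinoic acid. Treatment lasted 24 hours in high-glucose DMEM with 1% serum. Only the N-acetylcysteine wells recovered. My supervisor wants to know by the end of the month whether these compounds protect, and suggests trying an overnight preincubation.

First I'll change the medium. A day before dosing, the cells go into phenol red-free, serum-free Neurobasal-A with 0.4% antioxidant-free B27 and antibiotics. Protection that is invisible in low-serum DMEM can emerge there even when compound and peroxide go in together, so preincubation can wait. Those recovered N-acetylcysteine wells don't reassure me, since it rescues in both media.

I'll carry sister plates in DMEM. Each medium needs its own compound toxicity check and peroxide curve, because 500 µM could cost me about two thirds of the viability in Neurobasal. Including equally damaging doses will separate a medium effect from simply having more injury to reverse.

Tenfold spacing could skip a narrow window, so I'll use twofold steps. At 24 hours I'll read WST-1 and LDH, check cell-free blanks, and test for a compound-by-medium interaction.

Beside 1 mM N-acetylcysteine goes 5 µM carnosic acid, whose protection is sensitive to medium. If it fails in Neurobasal, I'll check its stock and the injury level before believing any negatives. It is my only precedent, so our phenols may still fail.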